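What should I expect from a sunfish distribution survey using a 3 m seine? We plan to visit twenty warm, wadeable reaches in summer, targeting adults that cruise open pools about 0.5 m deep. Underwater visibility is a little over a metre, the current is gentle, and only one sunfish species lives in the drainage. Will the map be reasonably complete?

Confusing similar sunfishes is the usual worry, but with only one species you are spared that.

The weak point is treating "not captured" as "not present" for a target that moves freely. Whenever detection is poor, a distribution looks smaller and patchier than it is. Your open-water adults could probably outswim a short seine, so I suspect your map will have false gaps.

For chub, dace and bass, snorkeling usually beats that net even around 1 m visibility, often by a factor of two or three. Reduced clarity hurts netting too, so it doesn't justify choosing the seine. Extending this to sunfish is an extrapolation, particularly if yours retreat into cover.

Test it by using both methods at several reaches, on at least two visits. Snorkel first, upstream at about 2 m per minute, because hauling disturbs the habitat. If the advantage carries over, you should see sunfish in reaches where the net takes none. In that case, snorkel all twenty.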